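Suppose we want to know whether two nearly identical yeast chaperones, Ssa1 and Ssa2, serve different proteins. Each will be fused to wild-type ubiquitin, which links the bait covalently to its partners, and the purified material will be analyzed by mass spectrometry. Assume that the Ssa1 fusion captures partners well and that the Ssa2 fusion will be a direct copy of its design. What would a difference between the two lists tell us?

A protein reaches the list when it is reproducibly more abundant in the trap purification than in a control unable to conjugate. For that to happen, the fusion must be expressed, bind the protein, attach to it and be recovered with it. List length therefore depends on both the chaperone's binding and the construct's performance.

Reading different lists as different specificities requires the constructs to perform comparably. Sequence similarity cannot guarantee this. Human HSP70 and HSC70 are 85% identical, yet in U2OS cells wild-type ubiquitin supports the HSP70 trap and leaves HSC70 with almost no significant partners. With ubiquitin's lysine 48 replaced by arginine (K48R), both yield hundreds or more.

The yeast pair need not behave that way, but one counterexample removes our right to assume equal performance. It follows that we must check each bait, and that K48R is the sensible first candidate.

Checking requires four constructs per bait: K48R and wild-type fusions, each with a matched control missing the terminal two glycines. Blots report expression and conjugate ladders, while pilot purifications report enrichment of known partners. We will run these first, retaining wild-type ubiquitin only if it enriches about as well as K48R.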